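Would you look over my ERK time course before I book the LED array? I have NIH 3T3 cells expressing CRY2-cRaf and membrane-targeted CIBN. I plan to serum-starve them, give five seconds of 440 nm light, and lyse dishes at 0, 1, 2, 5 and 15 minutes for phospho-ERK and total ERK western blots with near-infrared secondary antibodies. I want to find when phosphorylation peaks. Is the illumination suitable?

Your signal comes from antibodies bound to lysate proteins, so no luciferase reaction is running when the LEDs come on. That settles the wavelength. Trouble arises when cells are lit during a live recording with RLuc8 and coelenterazine-h: five seconds at 440 nm suppresses cyan light for up to two minutes and makes an ERK BRET sensor's ratio rise as though the kinase were active. Such recordings call for 490 nm and a sensor-only check. A blot is unaffected by that optical readout problem, and 440 nm, near CRY2's absorption peak, is an efficient choice.

Keep the starved dishes dark and handle them under dim red light. Give each the same exposure, staggering them so that the early harvests are punctual, and lyse on ice with phosphatase and protease inhibitors. Include the usual unlit dishes and illuminated cells lacking CRY2-cRaf. Quantify bands within the linear range, divide phospho-ERK by total ERK, and plot the result against time for independent repeats. Book the array and use 440 nm as planned.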